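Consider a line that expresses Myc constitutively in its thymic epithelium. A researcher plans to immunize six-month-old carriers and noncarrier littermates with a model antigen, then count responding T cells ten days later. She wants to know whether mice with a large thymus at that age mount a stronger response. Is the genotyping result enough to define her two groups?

Myc is constitutive in this line, so carriers keep a large thymus without ever having to regrow one. The consequence follows from how a group mean is built.

Let p be the fraction of carriers with a large thymus, and let d be their average advantage in the assay. If the remaining carriers resemble controls, whose mean is m, the carrier mean is p(m + d) + (1 − p)m. The difference between genotypes is therefore p × d.

When β5t-driven Myc is switched on for two weeks in aging mice, p is only about a third, even though nonresponders show similar reporter labeling. Genotype then captures about a third of d, which is why those experiments call for extra mice and ultrasound sorting before challenge.

With constitutive expression, p is close to one, and the genotype difference estimates d directly. The result concerns prevention of involution, and testing at six months comes ahead of the 9–12 months by which these mice die. She should group by genotype and immunize as planned.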